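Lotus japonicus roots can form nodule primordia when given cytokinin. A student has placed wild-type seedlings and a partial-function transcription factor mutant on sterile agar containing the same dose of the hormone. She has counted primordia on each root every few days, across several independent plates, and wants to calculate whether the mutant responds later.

Start with what sets the time of the first primordium. Write the mutant's mean time as M = W + a, where W is the wild-type mean and a is the allele's delay under the assay conditions.

In an inoculated plant, another term can enter: M = W + a + s. Here s is the extra delay that a weak mutant suffers with a suboptimal rhizobial strain. Subtracting the control leaves a + s, even when W looks normal. That is why inoculation experiments call for comparison with a highly compatible partner.

These roots are sterile, and the hormone supplies the stimulus. With no bacterial partner, there is no s, so the usual difference M − W estimates the delay she wants.

She should record each root's first positive date, average by genotype within plates, and estimate the difference with plates as replicates. If some roots never respond, she should compare the responding fractions over time. The result describes cytokinin-induced primordium formation at this dose, with precision limited by her scoring interval.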